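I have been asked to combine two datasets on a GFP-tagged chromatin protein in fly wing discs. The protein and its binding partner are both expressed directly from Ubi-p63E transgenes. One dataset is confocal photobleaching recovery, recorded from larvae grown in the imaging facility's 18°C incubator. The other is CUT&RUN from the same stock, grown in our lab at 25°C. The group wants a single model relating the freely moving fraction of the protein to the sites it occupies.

A single model assumes a single protein concentration, and sharing a stock does not guarantee that. Ubi-p63E constructs can yield more protein at 18°C, the reverse of what my GAL4/UAS habits suggest. Surplus protein in the imaged discs could swell the free pool or fill weak sites, and I would be fitting that to a map made at a lower dose.

My priority is therefore to repeat the key photobleaching measurement on larvae reared at 25°C, with matching copy number. Warming the microscope stage would not do, since the protein accumulated while the larvae grew. Any mutant we add later gets the same rearing as its control.

I should not assume the rise occurs here. It is documented only for co-expressed MSL1 and MSL2 at 86Fb, with no established magnitude, so there is no correction factor to borrow. To learn whether our existing movies are affected, I will do the following.

1. I will raise the stock at both temperatures on several separate occasions, and collect wing discs from the sex and stage we imaged.
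2. I will blot for the protein and its partner, with wild-type discs alongside. We may be above the native level even before cooling.
3. I will read the bands against twofold dilutions and calculate R = (signal/loading control at 18°C) / (signal/loading control at 25°C). A confidence interval for log R above zero, across rearings, would support an increase.
4. If we need an explanation, I will assay transgene RNA, test an unrelated Ubi-p63E reporter at the same site, and blot without the partner transgene. I cannot rely on the partner to cap the level, because it may rise too and stabilize more of our protein.

If R is near one, dosage is an unlikely source of disagreement between the datasets. Otherwise, only the recordings from 25°C larvae go into the model.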